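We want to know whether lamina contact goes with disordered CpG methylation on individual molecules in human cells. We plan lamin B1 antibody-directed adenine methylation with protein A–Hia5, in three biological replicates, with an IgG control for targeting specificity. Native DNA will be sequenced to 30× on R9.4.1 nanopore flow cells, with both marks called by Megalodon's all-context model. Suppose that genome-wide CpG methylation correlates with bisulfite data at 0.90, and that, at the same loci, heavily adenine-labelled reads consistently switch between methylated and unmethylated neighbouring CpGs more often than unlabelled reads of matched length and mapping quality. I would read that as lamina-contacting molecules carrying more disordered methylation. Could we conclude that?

The claim rests on a difference between reads at the same loci, so the question is what else distinguishes heavily labelled reads from unlabelled ones. Comparing within loci removes regional sequence differences, and matching length and mapping quality addresses gross read quality. The IgG control tests whether labelling follows the antibody, while the replicates test reproducibility.

That leaves the label itself. An R9.4.1 pore reports a current shaped by roughly five or six bases at once, and the caller draws on the surrounding signal as well. CpG calling is dependable in ordinary human DNA, where nearby adenines are essentially unmethylated. Hia5 removes that condition, placing methyladenine within the same signal window as many CpGs. An all-context model can report both marks, but that does not establish that it separates them when they are crowded together.

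The resulting errors would resemble the proposed finding. Adenine labelling is patchy, so it could corrupt one CpG call and spare the next. On a uniformly methylated stretch, an extra 5% of independent miscalls would create switches in nearly 10% of neighbouring pairs. These would concentrate on heavily labelled reads and recur in every replicate.

The bisulfite correlation cannot exclude this, because it averages over molecules, heavily labelled reads may be a small minority, and errors in opposite directions can cancel. IgG reads should carry too little label to reveal the problem. Dropping CpGs near called adenines would help only partly, since those calls come from the same ambiguous signal.

What is needed is DNA in which labelling varies while CpG patterns do not. Purified DNA from the same cells could be split, treated with Hia5 or mock-treated, and analysed identically at the same loci, with label densities matching the experimental reads. Any excess switching there would measure the artefact.

As it stands, the conclusion is not supported. I would require that control and accept an association with lamina contact only if the cellular excess clearly exceeds what labelling alone produces.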